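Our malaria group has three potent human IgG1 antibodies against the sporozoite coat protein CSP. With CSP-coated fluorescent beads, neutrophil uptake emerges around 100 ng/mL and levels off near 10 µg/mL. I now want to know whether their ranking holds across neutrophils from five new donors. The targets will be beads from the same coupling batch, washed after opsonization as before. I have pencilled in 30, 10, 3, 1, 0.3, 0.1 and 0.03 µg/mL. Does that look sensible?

Yes, use that series. It spans your measured response from background to plateau.

A bead range becomes misleading when it is carried over to live sporozoites. Potent anti-CSP antibodies can drive parasite uptake at a few ng/mL, well below the dose at which beads give any signal. Your targets, however, are the same beads handled in the same way, so your existing curves are the right guide. Moving down to low ng/mL doses would fill the plate with background readings.

Prepare one dilution series per antibody and use it for all donors. Keep the bead count, neutrophil count, volume, wash and incubation times as they were. Run replicate wells, and give each donor a no-antibody control and an irrelevant IgG1 control, because baseline uptake varies between people.

Subtract each donor's background and compare the three curves within that donor. Then ask whether the order agrees across donors, treating differences no larger than replicate scatter as unresolved. Extend the series only if a donor's curve runs beyond it.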